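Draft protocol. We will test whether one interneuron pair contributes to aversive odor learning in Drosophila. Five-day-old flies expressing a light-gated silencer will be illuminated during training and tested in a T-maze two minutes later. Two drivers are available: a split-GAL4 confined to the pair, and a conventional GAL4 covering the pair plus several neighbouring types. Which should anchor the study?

Comments. The narrow design subtracts one element and measures only the system's last step. Elements with overlapping functions can each pass that test as unnecessary. Non-replicating HIV particles offer an analogy: when lightly permeabilised, they synthesise DNA without a normally important stabiliser, possibly because remaining membrane does its work.

Neighbouring neurons might likewise maintain the maze score, causing you to discard a real participant. In C. elegans, AIA-directed HisCl1 silencing spares aversive butanone learning, probably through compensation. A broader gcy-28d line nearly abolishes it, and knocking down HisCl1 in AIA restores it. For your flies this is grounds for suspicion only, but it favours starting broad.

1. Map both drivers' expression and test them side by side, requiring normal learning without illumination and intact odor responses after illumination alone.
2. If only the broad driver impairs learning, keep it, and do not exclude the pair.
3. Remove silencer expression from the pair, for example with independently targeted GAL80, and confirm that the other cells retain it.
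4. Repeat training under illumination. If learning returns, assign the defect to a circuit containing that pair.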